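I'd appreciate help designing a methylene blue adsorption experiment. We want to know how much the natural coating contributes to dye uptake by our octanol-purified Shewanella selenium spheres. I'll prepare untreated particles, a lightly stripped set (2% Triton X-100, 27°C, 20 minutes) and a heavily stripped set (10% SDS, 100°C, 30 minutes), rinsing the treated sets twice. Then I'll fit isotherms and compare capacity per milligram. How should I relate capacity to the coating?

Detergent washing can change both the coating and the aggregation of these particles, and the first does not predict which wash clumps them more. Your Triton set could keep more cap than the SDS set yet be more aggregated, so an uptake difference might reflect accessible surface. Nor can you assume SDS preserves size. Depending on the lab, even one strain shows no significant change or successive increases as cap is removed, and the cause is unknown.

1. Add a water-only set with matching spins and rinses.
2. Before adding dye, measure diameter, polydispersity and zeta potential for all four sets in water. Verify aggregates in several electron micrographs.
3. Pellet separate aliquots at 16,000 g for 20 minutes, resuspend, and quantify protein, carbohydrate and lipid per dry milligram.
4. If the water-only set grows, try gentler pelleting and better resuspension, then remeasure. If detergent adds growth, adjust that treatment.

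Plot capacity against measured composition, with size and charge alongside. Charge matters here because your dye is cationic and SDS usually makes the particles less negative. Where sets are similarly dispersed, interpret differences as surface effects, and otherwise report the combined effect of stripping and aggregation.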